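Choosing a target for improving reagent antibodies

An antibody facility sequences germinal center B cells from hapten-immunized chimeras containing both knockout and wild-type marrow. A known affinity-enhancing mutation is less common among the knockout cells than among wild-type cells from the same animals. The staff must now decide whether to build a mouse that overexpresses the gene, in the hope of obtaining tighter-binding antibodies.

The investment assumes that knockout cells got worse, yet their competitors may have improved. Losing T cell help could make wild-type selection stricter, although that mechanism is unproven.

First make knockout:reference and wild-type-littermate:reference chimeras side by side, matching reference marrow, allotypes, ratio, dose and immunization. Compare mutation frequencies between knockout and littermate cells, then between the two reference populations, calculating confidence intervals with mice as replicates. A knockout deficit against littermate cells supports pursuing the gene. A reproducible rise in the reference that explains most of the gap weakens the case for the new strain.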